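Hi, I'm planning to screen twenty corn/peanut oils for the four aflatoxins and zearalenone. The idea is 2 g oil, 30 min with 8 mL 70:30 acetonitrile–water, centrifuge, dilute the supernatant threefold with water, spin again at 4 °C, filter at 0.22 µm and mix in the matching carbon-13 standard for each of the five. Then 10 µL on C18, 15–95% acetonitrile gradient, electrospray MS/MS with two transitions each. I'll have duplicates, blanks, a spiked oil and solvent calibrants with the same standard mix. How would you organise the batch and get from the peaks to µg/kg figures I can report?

Co-extracted oil could suppress or enhance ionisation, but each carbon-13 standard co-elutes with its analyte and is affected equally, so the ratio holds and solvent calibrants are appropriate. Suppression would only matter if it pushed peaks below quantification. That is unlikely at this dilution on a sensitive instrument, where 2 µg/kg gives about 0.17 ng/mL.

The standards go in after filtration, so they don't correct extraction or filter losses. Your spiked oil measures these, provided you spike before extraction, ideally one of each oil type. Roughly 70–120% recovery is acceptable.

I'd run a solvent blank, six or so calibrants in about 23% acetonitrile, another blank, the procedural blank, spikes and randomised duplicates, with a check standard every ten injections and at the end. Fit analyte/standard area ratio against concentration with 1/x weighting, keeping the standard concentration identical throughout. Confirm retention times and ion ratios within about 30% of the calibrants. Then µg/kg equals ng/mL × 8 mL × 3 ÷ 2 g, or ng/mL × 12, adjusted for any volume added with the standards unless the calibrants were diluted identically. Report duplicate means for each toxin and total aflatoxins, with quantification limits, recoveries and whether you corrected for them.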